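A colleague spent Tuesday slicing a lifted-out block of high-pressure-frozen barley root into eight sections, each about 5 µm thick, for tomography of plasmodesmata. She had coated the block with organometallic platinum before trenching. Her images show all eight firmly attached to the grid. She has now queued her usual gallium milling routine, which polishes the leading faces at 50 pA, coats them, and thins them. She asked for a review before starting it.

The routine needs one more deposition, and it belongs before the polish. Slicing exposed fresh tops that the block's coating never touched. A beam entering those bare surfaces probably carries their roughness down the face as grooves, even at 50 pA. Platinum laid over the grooves develops gaps, which seed the thickness streaks called curtains.

Turn the grid perpendicular to the gas injector and cap the tops with organometallic platinum for about 20 seconds. Next, set it perpendicular to the ion beam and polish each face through the cap, using a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth. If grooves remain, examine the cap before reducing the current. Return to about 10°, coat the faces for about 60 seconds, and thin at decreasing currents to 150–200 nm.

Support for this sequence is qualitative, and other labs' results are mixed, so test one section first. Its cap should survive polishing, and cryo-TEM should show an unbroken platinum band with few streaks behind it.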